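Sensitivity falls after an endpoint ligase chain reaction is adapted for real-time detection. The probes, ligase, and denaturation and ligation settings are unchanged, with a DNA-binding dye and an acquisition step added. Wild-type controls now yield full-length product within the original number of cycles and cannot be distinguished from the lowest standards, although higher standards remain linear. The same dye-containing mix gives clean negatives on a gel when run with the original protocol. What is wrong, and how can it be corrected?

The added acquisition step is the likeliest cause. The ligase remains active during the hold and plate read, so each cycle allows extra time for mismatched and template-independent ligation, probably even 5 to 10 °C above the probes' predicted melting temperatures (Tms). Those products then amplify like true target and swamp the lowest standards. Clean negatives with the same mix under the original protocol argue against both the dye and contamination.

Make the read as brief as the instrument reliably allows, remembering that scanning a plate can add several seconds or more beyond the programmed hold. Even ten extra seconds can matter, though this will vary by assay. Use a melt curve to find the highest read temperature that melts unligated probe duplexes while leaving the full-length product paired. Keep the read separate from ligation, where those duplexes also fluoresce.

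To confirm, run wild type, water and the lowest standards on the real-time instrument with the original, current and corrected programs, checking the products on a gel away from the setup area. If even the original program gives background there, slower ramps or a block temperature difference are responsible, so match the old cycler's actual profile.

Should some background persist, shorten ligation, raise its temperature by 1 to 2 °C, or reduce ligase, one at a time. Failing that, shorten one of the two adjacent probes on each strand so it binds less during the read. Aim for a Tm about 3 to 4 °C below its neighbour's, keeping the product's at least 10 °C above all the probes'. Choose the condition giving the widest gap between wild type and the lowest standard relative to replicate scatter.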